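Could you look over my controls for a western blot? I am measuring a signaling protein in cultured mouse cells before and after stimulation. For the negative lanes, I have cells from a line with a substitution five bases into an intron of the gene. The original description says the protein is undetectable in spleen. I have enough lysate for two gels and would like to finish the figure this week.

First, blot your mutant beside wild-type and validated deletion cells of the same type, both resting and stimulated. Until then, expect a band, possibly faint, in both mutant lanes. A fifth-base substitution leaves the coding exons intact and may allow some normal splicing, so absence in spleen may not carry over to your cultures. The GCN2 splice allele Atchoum, reported blank in macrophages, still yields protein in fibroblasts. If your band appears in wild type and mutant but not in the deletion, it is residual protein, and the deletion should supply your negative lanes.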